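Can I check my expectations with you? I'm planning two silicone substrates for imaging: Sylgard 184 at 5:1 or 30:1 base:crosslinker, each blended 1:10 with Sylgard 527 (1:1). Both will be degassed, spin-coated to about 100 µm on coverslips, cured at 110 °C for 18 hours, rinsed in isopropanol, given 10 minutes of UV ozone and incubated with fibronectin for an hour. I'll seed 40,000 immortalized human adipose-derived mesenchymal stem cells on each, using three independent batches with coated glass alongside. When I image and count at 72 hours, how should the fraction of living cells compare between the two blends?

Let's start with what actually differs between the dishes. Both blends are about 91% Sylgard 527, so the fivefold or so difference in 184 crosslinker content is confined to the remaining 9%. That can change stiffness, and with it spreading and proliferation, but these cells survive over a wide stiffness range provided they can attach.

Could something leach out? The 5:1 material brings extra crosslinker, the 30:1 brings more unreacted base, and the gel contributes free silicone to both. Eighteen hours at 110 °C takes curing essentially as far as it will go, and the remaining oils dissolve poorly in medium. The platinum catalyst is a trace component of both. Isopropanol can enter silicone, but it escapes readily from a 100 µm film during drying, ozone treatment and the aqueous incubation. We would need one blend to release a toxic dose while the other did not, which is unlikely with such similar compositions.

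Next we have the surface. UV ozone oxidizes it and may stiffen it slightly, and mobile chains then restore some hydrophobicity. The ozone is gone before the cells arrive, and fibronectin adsorbs to both oxidized and native silicone. Coating would have to fail badly on one blend to cause death through lost attachment, and these cells also lay down their own matrix over three days.

Finally, medium changes and staining rinses remove dead cells, which flatters the living fraction. That would hide a difference only if one blend shed many cells, and we would see that as floaters before rinsing and a depleted surface afterwards.

We should expect a high living fraction on both blends, roughly 90% or more and close to coated glass, with no meaningful difference between them. Cell number and shape may differ somewhat, so we should report those separately from viability.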